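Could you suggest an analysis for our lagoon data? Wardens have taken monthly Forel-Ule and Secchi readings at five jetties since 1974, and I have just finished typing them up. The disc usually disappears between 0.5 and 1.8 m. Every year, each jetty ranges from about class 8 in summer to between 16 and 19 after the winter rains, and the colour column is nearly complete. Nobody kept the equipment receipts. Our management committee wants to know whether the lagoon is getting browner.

The standard choice is a seasonal Kendall test on the whole series. Its weakness is that it cannot distinguish a change in the water from a change in the comparator. That becomes serious when early crews had only the Forel vials, classes 1-11, and later ones gained the Ule vials, classes 12-21. You would then see years of murky samples with almost nothing above 11.

Your wardens reached at least 16 at every jetty in every year. They plainly had the brown vials throughout, whatever became of the receipts, so there is no period to exclude on those grounds.

Go ahead from 1974. Check any entries outside 1-21 against the field sheets and set unresolved ones to missing. Test each jetty with calendar months as seasons, so that rainy winters are compared with other winters. Use a version that handles tied classes and serial correlation. Give the committee Kendall's tau, its p-value and a plot of annual median colour for each jetty, with Secchi depth alongside.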